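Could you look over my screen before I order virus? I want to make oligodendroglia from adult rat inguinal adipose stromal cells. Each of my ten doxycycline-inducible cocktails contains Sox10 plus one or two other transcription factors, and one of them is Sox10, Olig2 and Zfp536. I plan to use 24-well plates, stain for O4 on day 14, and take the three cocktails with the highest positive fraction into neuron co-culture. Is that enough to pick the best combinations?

I would change both the readout and the date. In these cells, Sox10 alone switches on O4 and proliferation, yet the cells remain flat, unbranched and vacuolated, and few express myelin-associated glycoprotein (MAG). Since all your cocktails contain Sox10, incomplete ones could pass. Count small, branched, MAG-positive cells instead.

1. Add vector-only and Sox10-only wells to each plate. The first shows background, and the second shows what a cocktail has to beat. Your Sox10, Olig2 and Zfp536 wells are the positive reference, as that combination gives many branched, MAG-positive cells.

2. Seed equally and culture in Neurobasal plus B27 with 1 μg/ml doxycycline, 20 ng/ml EGF, 20 ng/ml bFGF, 10 ng/ml PDGF-AA and 10 ng/ml d-biotin. Keep doxycycline in every feed, because even three-factor cultures lose their phenotype without it.

3. Score no earlier than three to four weeks. Expect only a few separate branched cells in the reference wells at that point, and prominent colonies by six weeks. Set up a duplicate plate for the later date.

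4. Stain for MAG, O4 and nuclei. Image the same area in every well, and count a cell only if it is small, branched and MAG-positive. Record O4 as supporting information.

5. Compare each count with both controls. MAG is absent from the starting cells and probably signals conversion, though strong transgene activity might also explain it. This is a practical score, but it has not been shown to order cocktails better than O4 does.

6. For further support, compare Mbp and Mog by qPCR with the Sox10-only wells. Look for strong induction, since the starting cells express a little of each. Simply detecting CNPase or endogenous Olig2 will not help: the former is already present, and Sox10 induces the latter.

Take the three cocktails that most clearly exceed Sox10 alone at six weeks into co-culture, and test them for axon ensheathment with doxycycline still present.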